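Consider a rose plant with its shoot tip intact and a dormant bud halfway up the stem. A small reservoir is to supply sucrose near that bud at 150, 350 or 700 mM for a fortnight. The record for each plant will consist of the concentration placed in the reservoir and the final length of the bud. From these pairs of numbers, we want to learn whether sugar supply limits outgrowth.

The usual approach uses a cotton wick and assumes, unsafely, that sugar leaving the reservoir enters the plant. In fact, sugar delivered = sugar withdrawn − sugar retained on the way. From roughly 300 mM, crystals can form even on protected wicks, making the last term unknown. Removing the cotton removes that loss while preserving the concentration. Therefore, for 350 and 700 mM, cut the bud's leaf back to two basal leaflets and immediately immerse its central stalk, the rachis. Keep it submerged, recutting 0.5 cm after a week. The threshold is approximate, so inspect the 150 mM wicks too.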